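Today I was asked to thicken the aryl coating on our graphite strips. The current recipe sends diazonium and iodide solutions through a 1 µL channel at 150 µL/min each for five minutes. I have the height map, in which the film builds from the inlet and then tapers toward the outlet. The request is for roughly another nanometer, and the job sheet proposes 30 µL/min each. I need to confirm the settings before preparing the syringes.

That taper matters, because older liquid is apparently grafting less. Iodine made alongside the radicals is probably building up and scavenging them. Volume over total flow already gives 0.2 seconds, and stretching that to one second could leave me only a monolayer.

One map cannot prove this, so I'll compare 75, 150 and 300 µL/min each, at equal duration and the same measuring spot, looking for the intermediate maximum. Without spare strips, I'll keep 150. The extra nanometer should come from running longer at the best flow, perhaps for two hours.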